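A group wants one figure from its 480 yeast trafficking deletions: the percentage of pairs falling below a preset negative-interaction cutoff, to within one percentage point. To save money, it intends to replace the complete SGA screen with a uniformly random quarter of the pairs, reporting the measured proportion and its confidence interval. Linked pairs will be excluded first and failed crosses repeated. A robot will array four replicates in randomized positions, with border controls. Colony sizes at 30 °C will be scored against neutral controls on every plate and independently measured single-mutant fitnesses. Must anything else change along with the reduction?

The 480 deletions make 114,960 distinct pairs, so a quarter is about 28,700, somewhat fewer once linked pairs are removed. Sampling uncertainty is greatest when the true proportion is one half, and even there the 95% interval extends only about 0.6 percentage points either way. Allowing for sampling without replacement brings that to 0.5, and if a tenth of pairs fall below the cutoff, it is about 0.3.

The sampled pairs could give a different answer from the complete screen if they were a different kind of pair. Trafficking genes work in complexes, and a few deletions will account for many interactions, which would matter if the group were choosing a quarter of the genes. But it is drawing pairs uniformly from a fixed list, so pairs involving those hubs have the same chance of inclusion as any others, and shared genes do not invalidate the interval. Excluding linked pairs first defines the same population for either design, while repeating failed crosses guards against selectively losing difficult strains.

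A subtler possibility is that the same pair would score differently in a smaller screen. SGA scoring often takes its baseline from the other colonies on a plate, or from a strain's behavior across many crosses, and thinning the matrix could shift that baseline or make it noisier. Here the expectation comes from neutral controls on every plate and independently measured single-mutant fitnesses, neither of which depends on the pairs drawn. Colonies will have different neighbors, but randomized positions and border controls keep nutrient competition and edge growth from systematically favoring particular pairs. Measurement noise will still move some scores across the cutoff, just as it would in a complete screen with four replicates, and the preset cutoff cannot drift with the sample.

The reduced screen therefore estimates the same percentage as the full one, comfortably within the required precision. Nothing else needs to change.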